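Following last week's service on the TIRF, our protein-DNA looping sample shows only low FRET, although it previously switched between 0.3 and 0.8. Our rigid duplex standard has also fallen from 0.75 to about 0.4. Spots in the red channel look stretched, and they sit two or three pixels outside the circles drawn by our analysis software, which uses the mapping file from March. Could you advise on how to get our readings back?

The service has most likely shifted the red channel, so your March mapping no longer fits. The software is collecting only part of each acceptor spot, which lowers the apparent FRET. Since the rigid standard fell too, there is no reason to suspect your looping sample.

Fix the stretched spots first, because remapping won't correct them and any adjustment will change the map. Image 100 nm multicolor beads and step through focus. If the red spots sharpen at a different focus from the green, the red path needs refocusing. If their long axis turns by 90 degrees through focus, you have astigmatism, usually from a dichroic or mirror that is tilted or clamped too tightly. Check that the splitter cube is fully seated and the filters are the originals, correctly oriented. If reseating doesn't help, send the bead images to the engineer and ask for a return visit.

Once both channels are sharp, make a new map from several fields of sparse, unsaturated beads covering the whole image. Aim for residuals below about half a pixel, including at the corners, and confirm that the software really loads the new file.

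Then remeasure donor leakage and gamma, and run the duplex. It should return to about 0.75, at which point your looping transitions should reappear. If it stays low with round, centered spots, compare each channel's brightness with your older data. Weak red emission under direct red excitation suggests a wrong filter or a clipped beam, provided the laser power is unchanged. Also check whether the camera settings were reset.

Keep this week's raw movies, as they may be recoverable. Before touching the optics, record beads and the duplex in the current state, then reanalyze using that map, a slightly larger aperture and its own gamma. This also tests the diagnosis quickly, though I would repeat any measurements meant for publication. From now on, a bead image each session will catch such shifts early.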